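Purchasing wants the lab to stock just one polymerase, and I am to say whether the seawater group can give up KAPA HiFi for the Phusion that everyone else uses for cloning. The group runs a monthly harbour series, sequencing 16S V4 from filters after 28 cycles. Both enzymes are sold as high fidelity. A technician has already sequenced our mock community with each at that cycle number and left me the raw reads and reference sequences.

Similar fidelity does not make these enzymes interchangeable. They may differ severalfold in chimeras, which arise when partial products are extended on another taxon's gene. Our denoiser will handle most substitutions, but our chimera filter will miss many hybrids, so I must count them directly. I will build all two-parent joins of the references, flag reads at least three bases nearer to a join than to any reference, and compare 100 × flagged / total between enzymes. General rankings rest on little evidence, so our own percentages will guide my answer. A clear rise with Phusion would justify keeping KAPA.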